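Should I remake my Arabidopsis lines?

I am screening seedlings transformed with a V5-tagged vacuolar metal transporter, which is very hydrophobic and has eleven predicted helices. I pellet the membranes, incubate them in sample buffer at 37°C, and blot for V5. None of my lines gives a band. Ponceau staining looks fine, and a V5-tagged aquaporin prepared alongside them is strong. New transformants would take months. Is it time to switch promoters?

First run a preparation that has never been warmed above room temperature. Although 37°C is the standard gentle treatment, it can still wipe out the signal from a very hydrophobic protein, probably by letting it aggregate in SDS. Your aquaporin shows that the antibody works and that the aquaporin tolerates 37°C. Neither it nor the Ponceau stain tells you whether your transporter does, so call the lines unconfirmed for now.

Start with fresh membrane pellets, including one from untransformed seedlings. Cooling your old samples may not undo the damage.

Resuspend the washed pellets and give them a DNase I digestion before any SDS goes in, as carried-over DNA makes unheated samples gluey. Then mix with the same volume of room-temperature 2× Laemmli buffer, ending at 2% SDS and 5% β-mercaptoethanol.

Immediately divide each sample between two tubes. One sits on the bench and the other at 37°C, both for about 45 minutes. If you have too many lines for pairs, run just the bench tubes.

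Put equal amounts in neighbouring lanes, with the untransformed material treated both ways, and take a long exposure because a recovered band may still be faint. Use whichever temperature gives the cleanest specific band from then on.

Don't dismiss a specific band that looks about 20–25% too small, since intact membrane proteins can run there. If you see one at double the expected mass, heat a spare portion to 80–85°C. A dimer is likely if that band goes and the monomer stays.

I can't promise a rescue, because there is little evidence on how common this is. If the bench samples are blank too, turn to immunofluorescence, other extraction or transfer conditions, sequencing and RT-PCR. For your next transporter, include the bench tube from the start.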